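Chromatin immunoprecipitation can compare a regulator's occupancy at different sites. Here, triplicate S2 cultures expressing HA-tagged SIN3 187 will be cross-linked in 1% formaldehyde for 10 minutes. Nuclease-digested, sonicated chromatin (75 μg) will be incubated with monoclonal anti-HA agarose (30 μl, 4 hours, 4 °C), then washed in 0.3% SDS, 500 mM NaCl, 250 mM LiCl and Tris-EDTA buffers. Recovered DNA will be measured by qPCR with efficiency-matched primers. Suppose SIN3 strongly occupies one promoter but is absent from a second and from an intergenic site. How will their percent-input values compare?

Percent input measures the fraction of each locus recovered from the starting chromatin. SIN3 reaches DNA through other proteins, so recovery requires formaldehyde to link it to those partners and nearby chromatin, and the antibody to retain it through the washes. Ten minutes in 1% formaldehyde captures indirect binders less efficiently than histones, but it is ordinarily sufficient for a strongly bound corepressor complex. Incomplete cross-linking should therefore lower the yield without erasing the difference between sites.

The 0.3% SDS wash deserves thought because it is stronger than the common 0.1%, and the bond between antibody and tag is not cross-linked. To flatten the comparison, however, it would have to strip nearly all specifically bound chromatin. The antibody is covalently attached to the agarose, anti-HA monoclonals bind tightly, and a brief wash is considerably milder than a typical elution in 1% SDS with longer incubation or heat. Some loss is plausible, but background will also fall, and near-complete stripping is unlikely. The NaCl and LiCl washes are conventional.

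Nuclease digestion could also deplete an accessible promoter faster than an intergenic region. Input taken from the same digested chromatin largely corrects for this, since both measurements count only surviving templates. Digestion would have to destroy most of the bound fragments selectively to change the ranking, and nothing described suggests that degree of overdigestion.

The occupied promoter should give a clearly higher percent input, while the unoccupied promoter and intergenic site should give low, similar, nonzero background values. As a rough expectation, the difference will be severalfold or more, although the absolute percentages cannot be predicted from the protocol. With efficiency-matched primers, that contrast can be read as preferential SIN3 187 occupancy at the first promoter.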